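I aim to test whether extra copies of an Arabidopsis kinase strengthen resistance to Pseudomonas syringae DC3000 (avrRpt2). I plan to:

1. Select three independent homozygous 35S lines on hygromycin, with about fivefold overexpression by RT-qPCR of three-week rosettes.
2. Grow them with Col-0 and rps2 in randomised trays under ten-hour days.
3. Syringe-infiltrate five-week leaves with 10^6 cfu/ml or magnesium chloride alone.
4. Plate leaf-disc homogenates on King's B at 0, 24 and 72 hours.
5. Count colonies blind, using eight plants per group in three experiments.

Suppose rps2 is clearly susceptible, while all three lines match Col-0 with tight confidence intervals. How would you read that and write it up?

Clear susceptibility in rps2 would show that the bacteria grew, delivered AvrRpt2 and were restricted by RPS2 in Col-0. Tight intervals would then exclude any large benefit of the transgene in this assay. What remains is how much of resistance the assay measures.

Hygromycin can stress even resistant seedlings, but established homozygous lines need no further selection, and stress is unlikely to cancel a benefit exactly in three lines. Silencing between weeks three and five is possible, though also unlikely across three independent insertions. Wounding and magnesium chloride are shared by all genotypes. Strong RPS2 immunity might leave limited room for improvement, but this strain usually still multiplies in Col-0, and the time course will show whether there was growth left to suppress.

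The assay therefore seems able to register a gain, provided the infected leaves really contain extra kinase. Has that been shown? Expression was measured only in healthy rosettes, and infection extensively reprograms a leaf. Strong induction of the native gene could bring Col-0 almost level with the lines. Output from 35S might also shift, although labs differ on whether and in which direction, so each construct needs checking. Independent insertions offer no protection, since all share the promoter and the native gene. Matching counts could simply reflect matching kinase levels.

Before reporting a negative, measure total kinase transcript, and ideally protein, in infected and mock leaves of the lines and Col-0 at each plating time. Conclude that extra kinase gave no detectable benefit only if the excess over infected Col-0 persists. Otherwise, report the question as unresolved.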